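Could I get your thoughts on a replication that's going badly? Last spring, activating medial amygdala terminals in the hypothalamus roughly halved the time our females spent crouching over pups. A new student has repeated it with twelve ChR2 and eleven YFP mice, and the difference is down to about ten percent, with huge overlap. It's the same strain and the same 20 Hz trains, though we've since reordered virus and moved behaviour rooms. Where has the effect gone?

My first suspect is weaker stimulation of the terminals, given the new virus and a new pair of hands. I'd consider these causes in order.

1. Expression or light delivery has dropped. Compare both cohorts' sections at identical imaging settings for terminal fluorescence and fibre placement. Check serotype, titre and incubation time, allowing six to eight weeks for terminals. Measure power at the fibre tip too, since moving rooms can disturb the coupling.

2. The first result overestimated the effect. This is common with small cohorts, so compare confidence intervals. The two experiments may be compatible with a moderate effect.

3. The baseline or scoring has shifted. If the new YFP mice crouch less than the old ones, match room temperature, light phase, pup age and habituation. Have the student blindly rescore some spring videos to check that you agree on what counts as crouching.

4. If these are virgins, ask whether the student added pup familiarisation, a retrieval screen or a laser-off baseline. Even one unstimulated encounter may establish care that is harder to suppress, though this is uncertain for your pathway. If the histories differ, repeat with pup-naive females, stimulating from their first encounter.

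Start with the power meter, control data, testing records and videos, which take about a day. If the mice are alive, retest at verified power before perfusing them.

Should everything match, run one blinded cohort sized for an effect of about 25 percent, with placement exclusions fixed beforehand and both virus lots if any old stock remains. Another small difference with good expression would persuade me that the spring estimate was too high.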